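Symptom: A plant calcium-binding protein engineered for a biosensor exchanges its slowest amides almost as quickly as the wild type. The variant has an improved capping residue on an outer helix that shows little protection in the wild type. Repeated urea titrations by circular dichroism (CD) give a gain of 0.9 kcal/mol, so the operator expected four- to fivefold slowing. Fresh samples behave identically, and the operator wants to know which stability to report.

Likely cause: CD collects signal from every helix, but the slowest amides register only core opening. Capping an independently fraying helix can displace the combined unfolding curve, which a two-state fit misreads as a global gain. Nearly unchanged core rates are then expected, however reproducible the titration.

Remedy: Measure core and cap separately. Run both proteins on the same timetable, clustering two-dimensional spectra between one quarter and three times the wild-type half-life, with several later points. Small differences require rates good to roughly 5%. Begin with rapid one-dimensional spectra, because some amides near the cap may slow more.

Convert rates to protection factors, PF = k_intrinsic/k_observed. Provided reclosing outruns chemical exchange (EX2), report RT ln(PF_variant/PF_wild-type) for the best-protected amides as the global gain. Label the CD value as apparent.

Confirmation: This cause is not firmly established, so first match pH, temperature, and calcium between methods and check for oligomers. Then look for more helical shifts and slower proteolysis in the capped helix. Such local protection may still benefit the sensor.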